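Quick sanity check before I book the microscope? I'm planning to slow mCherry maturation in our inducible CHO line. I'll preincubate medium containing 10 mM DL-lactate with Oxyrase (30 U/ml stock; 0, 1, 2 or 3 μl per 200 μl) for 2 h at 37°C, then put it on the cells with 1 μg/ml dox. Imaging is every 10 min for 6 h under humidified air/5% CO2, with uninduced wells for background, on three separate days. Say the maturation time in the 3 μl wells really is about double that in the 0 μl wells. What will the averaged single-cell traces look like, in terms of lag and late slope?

The camera sees only mCherry that has completed its oxygen-dependent maturation, so I picture a dark pool filled by translation and drained into a fluorescent one. If maturation slows, the dark pool grows until its outflow again matches synthesis. For a stable protein, maturation therefore sets the lag, while production sets the eventual slope.

Could oxygen scavenging also cut production? Severe hypoxia suppresses translation, which would dim the cells, and uninduced wells wouldn't reveal it. But the top dose is about 0.45 U/ml in medium continually resupplied from air, respiration keeps working at very low oxygen, and CHO cells are strongly glycolytic. Over six hours I'd allow for a modest reduction, but I wouldn't expect the large one needed to dominate the traces. It would also look different: with lower synthesis and no maturation change, the curves would be scaled copies, with late tangents crossing the time axis at the same point.

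I also wonder whether six hours is enough to reach the final slope. After synthesis starts, the slope approaches its limit as 1 − exp(−t/τ), where τ is the mean maturation time. Taking rough values of 60 versus 120 minutes, with synthesis starting at one hour, the slopes reach about 99% and 92% of that limit by the end. That leaves only a small shortfall.

So I expect both averages to start flat, with the 3 μl trace bending upward more gradually and then running nearly parallel to the control, below it and approaching roughly an hour behind. Only the maturation part of the lag doubles, since the induction delay is shared. The late slope should be similar, perhaps 10 to 15% shallower over the last hour or two, and the 1 and 2 μl traces should fall in between. I'd book the microscope.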